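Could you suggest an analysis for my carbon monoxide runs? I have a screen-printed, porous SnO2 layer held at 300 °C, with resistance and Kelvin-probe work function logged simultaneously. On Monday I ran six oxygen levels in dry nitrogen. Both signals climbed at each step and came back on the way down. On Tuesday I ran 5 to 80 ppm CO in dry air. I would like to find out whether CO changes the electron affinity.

The standard route calibrates band bending with oxygen, and its weakness is that oxygen might also shift surface dipoles. That may explain the non-monotonic curves possible on flame-made, undoped γ-WO3. Your layer is SnO2, a classical band-bending material, and it responds reversibly, so use the standard route.

Fit Monday's ln R against φ and call the slope s. For each CO level, calculate Δχ = Δφ − ln(R/R_air)/s, measuring Δφ from dry air and assuming an unchanged bulk. Values exceeding the combined probe and fit uncertainty indicate an affinity change.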